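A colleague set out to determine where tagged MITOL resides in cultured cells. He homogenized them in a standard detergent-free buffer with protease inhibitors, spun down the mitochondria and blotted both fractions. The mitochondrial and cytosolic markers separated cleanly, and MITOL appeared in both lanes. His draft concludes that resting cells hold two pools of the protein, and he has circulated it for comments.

The conclusion is premature. Although MITOL crosses the membrane four times, much of it can come loose after lysis while the markers stay put. Continued extraction by p97/VCP is a plausible cause. He should repeat the preparation on ice with 10 µM NMS-873, a p97 inhibitor, in the lysis buffer, removing nuclei before spinning at 3,000 × g and then 100,000 × g. A matched vehicle sample is essential, because the drug's independent effect is unestablished. Less soluble MITOL with inhibitor would suggest an artifact. Any claim of two pools also needs imaging of intact cells.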